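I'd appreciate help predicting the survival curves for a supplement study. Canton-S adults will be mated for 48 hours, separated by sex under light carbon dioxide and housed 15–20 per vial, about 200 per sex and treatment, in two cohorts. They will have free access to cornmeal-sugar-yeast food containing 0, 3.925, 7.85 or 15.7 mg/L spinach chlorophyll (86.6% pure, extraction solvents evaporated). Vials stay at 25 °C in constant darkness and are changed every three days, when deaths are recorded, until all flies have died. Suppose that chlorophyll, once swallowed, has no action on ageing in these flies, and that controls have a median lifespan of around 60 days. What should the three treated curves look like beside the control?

All three treated curves should lie almost on top of the control for the same sex. They could shift if chlorophyll put the flies off their food enough to cause dietary restriction, but that would take a substantial, sustained fall in intake. Your highest dose is only about 0.0016% of the food, with roughly 2 mg/L of impurities and the solvents removed. That displaces essentially no yeast or sugar, and chlorophyll is very unlikely to deter feeding at such a trace level. Expect overlapping curves, each with an early plateau, a median near 60 days and a similar tail. Medians may differ by a few days by chance, with no consistent dose order across cohorts.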